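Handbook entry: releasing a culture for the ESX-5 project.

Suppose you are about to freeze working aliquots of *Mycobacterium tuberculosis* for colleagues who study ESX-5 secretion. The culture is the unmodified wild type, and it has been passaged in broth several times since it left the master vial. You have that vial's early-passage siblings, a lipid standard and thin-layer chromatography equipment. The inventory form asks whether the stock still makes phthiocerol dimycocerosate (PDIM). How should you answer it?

Use PDIM chromatography, which is the right test for whether a stock has lost this lipid.

A PDIM spot is insufficient when it is used to clear a viable ESX-5 core mutant of background defects. Such mutants can make PDIM and still be hypersensitive to ampicillin plus clavulanic acid, even after complementation. This culture is wild type, so it has not been selected for survival without an essential gene, and the form asks only about the lipid.

1. Grow the working stock beside an early-passage culture known to make PDIM. Use the same medium and harvest at the same density, so that growth conditions do not confuse the comparison.
2. Extract apolar lipids from equal amounts of cells, following the lab's approved containment and inactivation procedure. Equal input makes a faint spot interpretable.
3. Load both extracts and the PDIM standard on one silica plate. Add an extract from a PDIM-negative strain if you have one, because it helps distinguish PDIM from neighboring lipids.
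4. Develop and stain the plate by the usual PDIM protocol. Check the standard and the early-passage lane first. If either lacks its spot, repeat the run, since an empty test lane would mean nothing.
5. Compare the working stock with the early-passage culture. If its spot is much weaker, repeat the extraction to rule out poor recovery. A persistently weak spot may mean that part of the population has stopped making PDIM.
6. Record the passage number with the plate image, because PDIM can be lost during further culture.

If the spot is missing or stays weak, start again from an early-passage vial. If it matches the reference, enter the stock as PDIM-positive and freeze the aliquots.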